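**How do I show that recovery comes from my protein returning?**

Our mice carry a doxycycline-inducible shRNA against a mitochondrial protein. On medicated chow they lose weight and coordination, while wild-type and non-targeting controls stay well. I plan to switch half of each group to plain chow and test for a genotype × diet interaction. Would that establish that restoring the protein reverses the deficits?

**Best answer:** No. Doxycycline inhibits mitochondrial translation and may hurt deficient mice while sparing your controls. Plain chow removes that stress as it releases the knockdown, so either could produce your interaction.

Keep affected mice on unchanged doxycycline and randomize them to empty AAV or AAV carrying an shRNA-resistant cDNA, dosed for near-normal expression without overloading the heart. Improvement over empty vector supports rescue by the protein. Include withdrawal as a comparison.

Evidence for this drug sensitivity is thin and varies between labs, so check whether your withdrawn mice recover before their protein does.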